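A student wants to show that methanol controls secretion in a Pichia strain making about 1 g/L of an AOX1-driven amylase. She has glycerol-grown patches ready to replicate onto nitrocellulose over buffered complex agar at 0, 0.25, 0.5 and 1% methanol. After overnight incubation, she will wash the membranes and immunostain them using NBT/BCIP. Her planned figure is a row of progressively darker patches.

**What should she expect on the 0% membrane?**

It may well be as dark as the 1% membrane. Removal from glycerol probably permits some AOX1 expression, and a prolific strain can deposit enough protein overnight to saturate the stain. This expectation rests on sparse visual evidence, so she should check it with the 0% plate incubated apart from any methanol.

**Which control would tell her whether the color is really amylase?**

She needs an empty-vector strain processed identically, because withholding methanol does not guarantee an absence of product. If that strain stays blank, the color points to amylase. If it stains too, she should suspect leftover cellular phosphatase or nonspecific antibody binding.

**How can she obtain a dose response?**

She should induce liquid cultures at equal density and compare serially diluted supernatants by Western blot. Extra low-dose plates cannot help if zero is already saturated. For a membrane figure, she could use a weak secretor and sample closely from 0.01 to 0.3%, expecting the visible change at roughly 0.05–0.2%.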